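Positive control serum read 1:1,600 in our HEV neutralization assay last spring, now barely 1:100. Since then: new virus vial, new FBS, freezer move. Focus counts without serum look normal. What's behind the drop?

The new virus vial is the likeliest cause, especially if it came from a different preparation. Normal focus counts show that it is infectious, but not that it is equally easy to neutralize.

1. The new stock may be supernatant-derived where the old was lysate. Supernatant HEV is quasi-enveloped and comes with secreted ORF2 that can soak up antibody, which could easily explain a 16-fold drop. Check how each was harvested and treated, and return to the original method.
2. The serum may have suffered in the move. IgG rarely loses this much from one thaw, but try an untouched aliquot and compare its ELISA endpoint with last spring's.
3. The FBS is least likely, given the normal counts. If it proves responsible, test replacement lots and reserve one that works.

To separate them, titrate the control fourfold from 1:25 to 1:25,600 under current conditions, then change one thing at a time on the same plate: old virus, untouched serum aliquot, old FBS. Keep the virus input matched, and see which restores the titre. If the old virus is gone, use a known lysate stock. If nothing restores it, try an independent neutralizing antibody and earlier-passage cells.

Hold any sample results obtained since the change, because weak positives could have read as negative. They will need retesting, as a correction factor won't be reliable.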